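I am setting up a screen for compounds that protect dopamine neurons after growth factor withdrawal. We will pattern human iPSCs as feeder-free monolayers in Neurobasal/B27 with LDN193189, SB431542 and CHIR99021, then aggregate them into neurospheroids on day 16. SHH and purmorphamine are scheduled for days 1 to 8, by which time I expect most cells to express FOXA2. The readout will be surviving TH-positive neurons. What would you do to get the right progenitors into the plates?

Add EN1 to your progenitor staining, and if it is low, carry 2 µM purmorphamine right through to aggregation. Plentiful FOXA2 on day 8 does not show that Hedgehog stimulation has done all it can. For one human line at least, leaving purmorphamine in brings EN1 to about half the cells by day 13, far more than earlier removal does, although FOXA2, LMX1A and OTX2 are just as widespread under either treatment.

Your line may behave differently, so start by staining an ordinary harvest for those four proteins. If most cells already have both EN1 and LMX1A, you need no change. If only EN1 is lacking, set up two sets of wells from one differentiation. Stop purmorphamine on day 8 in the first and maintain it in the second, with SHH ending on day 8 in both. On day 16, divide the number of EN1/LMX1A double-positive cells by the total number of nuclei.

Accept the extension if it raises that fraction without eroding FOXA2 or OTX2, and two further differentiations agree. Failing that, stay with day 8 removal and day 16 collection, and work on the CHIR99021 boost if EN1 is still poor.

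To push co-expression towards 90%, the complete recipe keeps both 2 µM purmorphamine and 100 ng/mL SHH (C25II) on days 1 to 16, with 100 ng/mL FGF8b from day 9. CHIR99021 starts at 0.8 µM on day 0 and rises to 7 µM for days 11 to 16, in medium free of serum replacement.

Avoid two shortcuts. Late FGF8 helps yield, but shuffling its timing further while Hedgehog exposure stays short will not give robust EN1 and can reduce TH. Moving the agonists to day 0 risks lower LMX1A or more variable batches.

Since better progenitor staining does not guarantee more mature neurons, size the assay from TH counts in pilot spheroids. Then lock the schedule with the best confirmed co-expression for the entire screen.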